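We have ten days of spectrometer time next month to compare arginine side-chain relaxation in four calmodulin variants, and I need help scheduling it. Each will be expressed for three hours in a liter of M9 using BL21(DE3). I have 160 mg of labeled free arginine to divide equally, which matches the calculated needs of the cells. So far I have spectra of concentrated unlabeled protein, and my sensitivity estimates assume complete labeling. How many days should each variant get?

Change the cultures before dividing up the days. Your plan supplies 40 mg/L, where labeling usually remains poor despite arginine's feedback on its own pathway. Matching cellular demand is not enough: the response is S-shaped, and better than 85% takes roughly 80–120 mg/L. Acquisition time scales with the inverse square of signal, so a sample with one-third of the expected enrichment needs nine times as long.

1. Grow 400 mL per variant with its 40 mg share, giving 100 mg/L. Add it at OD600 0.6 and induce half an hour later.
2. Make one variant first, since other groups have had mixed outcomes. Compare its 1H–13C HSQC with your unlabeled spectrum. Estimate enrichment as the mean of 0.011 × R/s, using labeled-to-reference height ratios for arginine Cδ–Hδ peaks (R) and averaged methyls (s).
3. If enrichment disappoints, test doses up to 160 mg/L on a small scale before committing the rest.
4. Record a brief relaxation spectrum of each finished sample. Allocate time per spectrum as test duration × (target signal-to-noise / observed signal-to-noise)², then multiply by the number of delays.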